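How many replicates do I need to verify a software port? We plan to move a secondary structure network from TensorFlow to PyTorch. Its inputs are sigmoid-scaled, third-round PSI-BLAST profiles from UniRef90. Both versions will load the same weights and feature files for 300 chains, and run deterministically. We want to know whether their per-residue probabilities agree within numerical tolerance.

Best answer: Keeping just the end product of a widening search can blur the description of its starting point. In secondary structure work, round 3 can trail stacked rounds 1 and 2, probably because distant relatives differ locally, and the sigmoid may lose a little more. Reports are mixed, so anyone choosing inputs for accuracy should check on validation data.

To mislead you, though, that loss would have to affect the quantity you measure. You are measuring agreement between programs that read identical numbers. A correct port reproduces the original's predictions, mistakes included, however informative the profiles are.

Keep the third-round files and the sigmoid. One run per chain in each version is enough, because deterministic repeats add nothing. Set the tolerance beforehand, put both models in inference mode, and report the largest absolute difference across all residues.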